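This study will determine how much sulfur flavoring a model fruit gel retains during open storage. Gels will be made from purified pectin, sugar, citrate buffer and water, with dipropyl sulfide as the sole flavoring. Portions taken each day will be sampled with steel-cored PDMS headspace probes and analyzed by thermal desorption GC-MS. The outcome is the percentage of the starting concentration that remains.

Thiols oxidize readily to disulfides, so sulfur peaks can reflect changes during sampling. With methanethiol present, steel-cored probes may miss it and exaggerate polysulfides, favoring a thin film plus a glass-jacketed stir bar. That effect varies between laboratories and needs checking with a thiol-only spike. Our gels contain one stable sulfide and no thiol source, so we will keep the probes. We will extract for 120 minutes at 40 °C, calibrate in gel with an internal standard, and report each concentration as a percentage of its day-zero value.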